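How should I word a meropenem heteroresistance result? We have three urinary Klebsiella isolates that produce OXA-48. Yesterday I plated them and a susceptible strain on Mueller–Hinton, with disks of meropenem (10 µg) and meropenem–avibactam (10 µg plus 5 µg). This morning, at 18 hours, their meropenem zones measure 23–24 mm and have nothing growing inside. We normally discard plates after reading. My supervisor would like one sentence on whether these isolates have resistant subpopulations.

Put every plate back at 37 °C for another 22 hours, and write "Undetermined at 18 hours, with the 40-hour reading pending." Take photographs first. In OXA-48 producers, a surviving subpopulation may not become visible until the second day, however generous the zone, so discarding the plates today risks false negatives.

Someone may object that meropenem deteriorates in the incubator. Your susceptible strain addresses that, provided it stays in equally long. A clean control zone argues against decay being the whole explanation, while growth there means starting over. Your combination disk helps as well: if its zone stays empty while colonies emerge around plain meropenem, their growth probably depends on an avibactam-sensitive enzyme.

Check closely against the photographs tomorrow, as there may be very few colonies. If they are the same species, write "screen-positive at 40 hours". If there are none, write "screen-negative at 40 hours". Use today's diameters for susceptibility and list OXA-48 separately.

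This screen has little validation. Positives need population analysis profiling, and negatives do not show that treatment will work.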